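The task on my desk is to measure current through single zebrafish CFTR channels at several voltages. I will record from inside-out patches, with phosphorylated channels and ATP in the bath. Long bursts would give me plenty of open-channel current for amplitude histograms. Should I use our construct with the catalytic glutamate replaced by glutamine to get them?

Most people would reach straight for that mutant, since bursts go with joined nucleotide-binding domains and hydrolysis normally leads to their separation. Before copying them, I should think about where that reasoning fails.

It fails for bovine MRP1 on a surface, in detergent at room temperature. There the domains stay together for around 30 seconds in mutant and wild type alike. With an untested transporter, I would want occupancies and lifetimes for the mutant and vanadate-treated wild type, set against untrapped protein, before calling anything locked.

My channel, though, is zebrafish CFTR, in which this substitution is known to prolong the dimer-associated bursts greatly. That is exactly the property I need, in the same protein and the same kind of recording. I also don't need a burst to last forever, only to supply enough points for a histogram.

I'll express the mutant, keep ATP on the patch, and collect bursts at each voltage. I'll take the current from the separation between the shut and conducting peaks, and report it as the mutant's.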